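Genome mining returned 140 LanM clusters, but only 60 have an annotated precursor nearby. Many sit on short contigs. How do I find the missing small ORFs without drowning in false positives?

I'd call ORFs permissively but only near lanM, then rank them. First set aside clusters with lanM within a few kilobases of a contig end, since their precursors may simply be missing. Reassembly or a close relative's genome can rescue those.

For the rest, extract all ORFs of 25 to 120 codons within 10 kb, allowing alternative starts and excluding those largely inside other genes. Favor a ribosome binding site, a double-glycine-type cleavage motif and a C terminus containing cysteine plus serine or threonine. RODEO and antiSMASH help with scoring.

Next, search with leader HMMs built from your 60 known precursors. Conservation beside related LanMs is the strongest filter. Set thresholds by hiding some known precursors and checking recovery, then search genome-wide for leftovers, because precursors can lie far away.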